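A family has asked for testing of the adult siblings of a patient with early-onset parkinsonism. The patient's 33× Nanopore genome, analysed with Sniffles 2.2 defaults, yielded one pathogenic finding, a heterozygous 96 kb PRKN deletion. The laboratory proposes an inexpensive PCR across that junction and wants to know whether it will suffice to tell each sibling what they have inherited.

A family assay must cover both of the patient's alleles, so work out what the sequencing could have left unreported.

Let each chromosome contribute depth d. Normal sequence then has depth 2d, and a segment present in n copies has depth nd. It follows that n = 2 × local depth / diploid depth. A heterozygous deletion gives a depth ratio of 0.5, a duplication 1.5 and a triplication 2.

For deletions exceeding 50 kb, Sniffles permits a centre-to-flank ratio up to about 0.66. Since 0.5/0.75 exceeds that, flanks running just a quarter low can erase a true call. One deletion can thus survive while a larger one in trans disappears, and the PCR would overlook that second allele in every sibling.

The patient's genotype consequently stays undetermined until n has been plotted across PRKN and megabases beyond. Loosen the filters with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, and validate recovered calls by depth and junction reads. Extra copies still contribute reads when tuning and realignment fail to call them, so identify large gains from the plot. Phase any second variant and include it in the siblings' test.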